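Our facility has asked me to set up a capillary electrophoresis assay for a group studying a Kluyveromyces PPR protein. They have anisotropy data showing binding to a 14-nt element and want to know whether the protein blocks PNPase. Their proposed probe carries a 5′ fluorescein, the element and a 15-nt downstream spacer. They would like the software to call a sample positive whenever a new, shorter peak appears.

Both the probe and the calling rule need changing. Given a spacer to load on, PNPase can chew through a short site despite the bound protein. A more sensitive detector cannot find a stalled product that never forms.

I'll keep the dye at the 5′ end and finish the probe within one nucleotide of the element, leaving a 3′ hydroxyl. After binding and digestion, I'll stop the reactions and add an internal standard to correct for injection differences. The score becomes the corrected full-length peak area with protein and PNPase, divided by that with protein alone. I expect no shifted peak and perhaps only partial survival.

For specificity, I need a protein titration that raises the score, plus a BSA sample and a similar nonbinding probe that both get digested. A negative will send me to a gel shift with the same probe.

This reasoning rests on little evidence, and experience elsewhere is mixed, so their spacer probe goes into the pilot for comparison. If they want a boundary, I'll try Dis3 separately on flanked RNA.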